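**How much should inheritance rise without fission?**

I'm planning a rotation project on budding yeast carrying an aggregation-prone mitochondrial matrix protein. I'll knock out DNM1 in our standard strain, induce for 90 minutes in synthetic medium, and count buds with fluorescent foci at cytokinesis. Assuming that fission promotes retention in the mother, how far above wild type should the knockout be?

**Best answer**

Your count shows where foci finish, but not what kept them there. With such a measure, breaking one mechanism can seem harmless because another achieves the same thing. Plant biologists meet this when mutants with poor cell-to-cell RNA movement still show silencing around leaf veins, probably because the RNA also travels by sap and by less affected channels.

Your knockout supplies its own alternative. Its mitochondria keep fusing into nets, and aggregates cluster there. Inheritance may therefore stay level or even fall, and you might reject a correct hypothesis.

To see the rise, you need fissionless mitochondria that are still tubes. Take your knockout and delete FZO1 as well. Compared with wild type, dnm1Δ fzo1Δ should cluster aggregates more slowly and pass them to more buds, though you must measure the size yourself. Also build dnm1Δ mgm1Δ, thought to have an interrupted matrix, to test the remaining clustering through that compartment. Expect almost no clustering there, and the highest inheritance.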